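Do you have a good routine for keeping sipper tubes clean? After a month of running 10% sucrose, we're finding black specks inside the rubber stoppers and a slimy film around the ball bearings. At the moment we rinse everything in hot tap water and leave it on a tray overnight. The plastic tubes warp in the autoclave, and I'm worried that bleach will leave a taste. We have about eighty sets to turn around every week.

That sounds like mould and bacterial biofilm, which rinsing won't remove. Wash with detergent, then use dilute bleach, which leaves no meaningful taste once thoroughly rinsed and dried. Replace stoppers with embedded specks or cracks, since they will keep reseeding the rest.

- Separate tubes from stoppers as soon as they come off the cages, and soak them in warm laboratory or enzymatic detergent for 15 to 30 minutes.

- Brush the stopper holes and tubes, and flush the tips with a syringe. Five to ten minutes in an ultrasonic bath helps reach behind the balls.

- Rinse, then submerge for ten minutes in fresh 1:50 household bleach, about 0.1% hypochlorite, with no trapped air. Longer soaks can pit steel and degrade rubber.

- Rinse three times, flushing each tip and finishing with purified water. A low-range chlorine strip on the last rinse will confirm it's clear.

- Dry everything disassembled and upright on a rack with a fan, and check that each ball rattles freely.

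For eighty sets, work in mesh baskets of twenty and keep a spare batch so nothing goes back damp. Replace the sucrose and its sipper every two to three days, and refrigerate the stock. If slime still returns, switch to stainless steel sippers and silicone stoppers, which you can autoclave.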